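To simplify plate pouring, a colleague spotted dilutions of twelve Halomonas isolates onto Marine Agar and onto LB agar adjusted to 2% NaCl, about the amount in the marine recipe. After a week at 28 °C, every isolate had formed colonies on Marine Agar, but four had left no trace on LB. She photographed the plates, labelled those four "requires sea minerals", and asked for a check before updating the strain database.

The NaCl concentration a Halomonas strain needs depends on the rest of the medium, and in LB it is often higher. These plates therefore cannot support the label. Marine recipes contain additional salts, so equal NaCl leaves LB less saline overall, although whether that explains the shift is unknown.

She should pour LB agar with 80 g total NaCl per litre, counting the salt in the powder and adding no minerals. She can then spot the isolates onto this, 2% LB agar and Marine Agar side by side. The 2% plates stay in because some strains prefer less salt. Plates should be protected from drying and kept for 14 days if inoculated from frozen stock. Any new growth should be restreaked on the same agar and recorded with both medium and salt level.

In broth, 8% can be expected to recover most such isolates. The evidence comes mainly from liquid cultures, so her restreaks will be the check for agar. A mineral belongs in the database only if adding it restores growth.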